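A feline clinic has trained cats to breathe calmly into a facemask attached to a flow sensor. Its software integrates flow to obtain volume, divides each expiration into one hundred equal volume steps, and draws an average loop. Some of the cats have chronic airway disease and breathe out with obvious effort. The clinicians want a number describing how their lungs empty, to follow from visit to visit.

Most people would first measure scooping on the averaged loop. Consider, however, how its points arise. Flow Q moves a volume ΔV in time Δt = ΔV/Q, so slow stretches receive few volume steps. Suppose flow is q for one quarter of expiration and q/20 thereafter. The slow phase's share of volume is 0.0375/0.2875, about an eighth, although it fills three quarters of the time. Mid-volume falls within the fast phase and reveals nothing about it.

We therefore need measures weighted by time. On the original flow-time trace, let t₁ be when flow falls below 25% of its peak, and Te be when sustained inspiration resumes, both counted from expiratory onset. The low-flow fraction is (Te − t₁)/Te.

Next, plot the unexhaled volume V(t). Constant flow draws a triangle, so 100 × ∫V(t)dt / (tidal volume × Te) equals 50%. Early emptying lowers it.

Take medians over five to ten steady breaths, excluding leaks, drift and resting pauses. Severe bronchial collapse can produce such tails in dogs, but their meaning in cats needs checking against bronchoscopy.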